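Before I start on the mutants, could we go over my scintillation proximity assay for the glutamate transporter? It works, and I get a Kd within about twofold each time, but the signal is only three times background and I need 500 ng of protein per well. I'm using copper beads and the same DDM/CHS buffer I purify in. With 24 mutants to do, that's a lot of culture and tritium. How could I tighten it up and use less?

I'd start with one plate titrating protein against beads, since protein beyond the beads' capacity binds tritium without giving signal. Try 50, 100, 250 and 500 ng against 50, 125 and 250 µg of beads in 100 µL, with label near or below Kd. Pair each with a 1 mM cold substrate blank, and include wells without protein.

Make a separate assay buffer, too. Desalt away any imidazole, which competes for the beads, and any substrate left from purification. Use about 200 mM NaCl, since binding is sodium coupled, and 0.02 to 0.03% DDM with proportionally less CHS, checking that binding survives.

If counts stay high without protein, the label may be binding the copper, as amino acids can. Biotinylated protein on streptavidin beads avoids that. If background is low but signal is weak, try yttrium silicate beads if you're using PVT, or label with higher specific activity.

Your scatter could partly be ligand depletion: 500 ng of a 50 kDa subunit in 100 µL is 100 nM. Keep bound label below 10% of the total, or fit for depletion, and count after a fixed settling time.

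Screen the mutants at two label concentrations first, with wild type on every plate. Then run cold competition curves on those that bind, which takes much less tritium than saturation curves.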